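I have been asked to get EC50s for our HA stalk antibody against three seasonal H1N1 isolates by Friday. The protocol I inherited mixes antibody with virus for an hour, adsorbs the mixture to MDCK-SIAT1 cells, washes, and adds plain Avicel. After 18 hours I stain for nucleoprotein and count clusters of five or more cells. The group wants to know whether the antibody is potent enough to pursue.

My clusters need spread as well as entry, and a stalk antibody can do most of its work after entry. That wash could make ours look roughly tenfold weaker. I will put each dilution into the Avicel at its full final concentration and leave it until fixation. Preincubation may then make no difference to the EC50. The evidence for that is narrow, so I will first run continuous, overlay-only and washout wells in triplicate. If overlay-only EC50 divided by continuous EC50 is about one, I can skip preincubating.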